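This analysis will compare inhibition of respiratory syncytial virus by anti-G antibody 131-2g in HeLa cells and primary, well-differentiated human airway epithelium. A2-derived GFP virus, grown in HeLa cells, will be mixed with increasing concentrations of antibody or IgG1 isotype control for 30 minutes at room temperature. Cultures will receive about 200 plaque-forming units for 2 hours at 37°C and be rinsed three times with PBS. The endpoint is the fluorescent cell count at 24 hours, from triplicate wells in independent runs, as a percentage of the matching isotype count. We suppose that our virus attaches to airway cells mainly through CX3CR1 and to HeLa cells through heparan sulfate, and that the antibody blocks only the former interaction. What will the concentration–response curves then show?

Let's follow an antibody-coated virion onto each culture. Antibody 131-2g binds the central conserved region of G, near the CX3C motif, and leaves F free to drive fusion. On our assumptions, the virion can still attach to HeLa cells through heparan sulfate, but it loses its main attachment route on ciliated airway cells.

Could the airway infection bypass that block? Virus lacking functional G can enter inefficiently, and a stock with mostly cleaved G, as Vero cells produce, would depend more on that background route. Ours is grown in HeLa cells and should carry mainly full-length G. A bypass would have to carry most of the infection to erase the effect, so we expect only a residual floor.

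Could secreted G in the stock soak up antibody? It could shift the curve to the right, but both cultures receive the same mixture, and microgram-per-millilitre antibody should exceed the G in such a dilute inoculum. We might also wonder about spread after rinsing, but at 24 hours we are mostly counting first-round infections, so that should change the percentages little.

We should therefore see two clearly separated curves. In airway epithelium, the count should fall with increasing 131-2g to a small fraction of the isotype count, probably levelling off above zero. In HeLa cells, it should stay near 100% across the same range, and the isotype itself should have no concentration-dependent effect. The antibody will look neutralizing in airway cultures and essentially non-neutralizing in HeLa cells, with the airway half-maximal concentration left for the titration to establish.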